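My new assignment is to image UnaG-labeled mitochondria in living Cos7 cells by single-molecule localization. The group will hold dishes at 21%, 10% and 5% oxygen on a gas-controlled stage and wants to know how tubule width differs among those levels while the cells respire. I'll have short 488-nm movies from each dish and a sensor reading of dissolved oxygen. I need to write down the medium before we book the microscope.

UnaG's bright periods end mainly because its bilirubin is photo-oxidized, so aerated medium costs photons. For a routine structural movie, I would respond by adding glucose oxidase and catalase together with bilirubin, even with living cells.

Here, however, oxygen is the variable we are setting. A scavenger would pull all three conditions away from their assigned levels and deprive the mitochondria of what they need to respire. Even if every cell survived, I would no longer be answering the group's question.

So the enzymes stay out. I'll still supply bilirubin, because the protein needs fresh ligand to recover. It might protect the cells somewhat by itself, but that is unsettled and I won't rely on it.

Prolonged light at 300 W/cm² stops unprotected Cos7 cells moving, so I'll keep movies short and compare movement, shape and viability with unlit cells at each oxygen level. I'll also check localization precision in each condition before comparing widths. I'm writing down ordinary phenol-red-free medium plus bilirubin, equilibrated with the assigned gas.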